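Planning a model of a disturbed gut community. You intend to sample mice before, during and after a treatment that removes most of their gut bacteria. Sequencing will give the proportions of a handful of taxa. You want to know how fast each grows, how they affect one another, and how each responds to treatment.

Removing most of the bacteria means that total load will swing, and a log-ratio Lotka-Volterra fit treats it as fixed.

Symptom: Growth rates can disagree completely with an absolute-abundance fit, even while interactions and treatment effects hold up. How often this happens is unknown, since the pattern rests on a lone mouse antibiotic dataset.

Diagnosis: Measure load in each sample, divide by the overall mean, and compute the variance. Multiply proportions by scaled load and fit the absolute model, using ridge for both models. Subtract the reference taxon's absolute parameters from the rest, then correlate the fits separately for growth, interactions and treatment. Also refit with animals omitted and with different growth and interaction penalties, watching for changes in sign or rank.

Action: Leave growth rates uninterpreted at a variance near or above 1. This is a working threshold, so a smaller value does not guarantee them. At every variance, keep only what is stable and agrees between fits. If loads are unavailable, report stable interactions and treatment effects relative to the reference, and withhold conclusions about growth.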